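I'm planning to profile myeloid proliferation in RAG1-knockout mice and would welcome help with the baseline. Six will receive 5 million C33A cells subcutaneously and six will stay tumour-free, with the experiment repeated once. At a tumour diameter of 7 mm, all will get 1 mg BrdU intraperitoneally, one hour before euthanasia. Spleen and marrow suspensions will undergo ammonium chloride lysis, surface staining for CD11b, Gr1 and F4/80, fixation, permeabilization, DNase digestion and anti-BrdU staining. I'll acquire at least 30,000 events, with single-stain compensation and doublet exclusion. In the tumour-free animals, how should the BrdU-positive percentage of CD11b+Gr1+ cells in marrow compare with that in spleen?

A one-hour BrdU pulse labels cells in S phase, leaving too little time for them to mature and move between organs. In marrow, the CD11b+Gr1+ gate includes dividing granulocyte and monocyte precursors, whereas in resting spleen it contains mostly mature, non-dividing cells.

RAG1-knockout spleens are proportionally rich in myeloid cells, which might suggest more proliferation. However, that mainly reflects missing lymphocytes, which don't enter a percentage calculated within your gate, and baseline splenic myelopoiesis is modest.

Expect a clearly higher BrdU-positive percentage in marrow, as a rough estimate 10–20%, against a few percent in spleen.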